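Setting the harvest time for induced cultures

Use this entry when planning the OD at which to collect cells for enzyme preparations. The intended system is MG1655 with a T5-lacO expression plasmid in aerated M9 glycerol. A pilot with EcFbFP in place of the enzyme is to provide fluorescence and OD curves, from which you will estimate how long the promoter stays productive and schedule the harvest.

A quick reading of that pilot would have you harvest too early. EcFbFP fluorescence/OD wanes throughout exponential growth here, suggesting a loss of promoter activity that YFP does not show.

1. Replace EcFbFP with iLOV, because this abolishes the misleading decline. Attaching an LVA tag to EcFbFP does not.
2. Prepare a YFP strain with the same promoter, vector and host, so that only the reporter differs.
3. Grow both strains and nonexpressing cells in replicate on one plate, using the production medium and IPTG dose. Aerate well, because YFP requires oxygen.
4. Record OD, YFP and iLOV, the last at 450 nm excitation and 495 nm emission. Deduct each channel's nonexpressing fluorescence/OD to remove background.
5. Compare trends at OD 0.4 to 0.8, since changing oxygen can distort YFP nearer stationary phase.
6. Set the schedule. If the reporters disagree, use mRNA measurements to time it. If both drop, treat that point as the end of peak activity. If both hold, let cultures grow through the whole window before harvesting.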